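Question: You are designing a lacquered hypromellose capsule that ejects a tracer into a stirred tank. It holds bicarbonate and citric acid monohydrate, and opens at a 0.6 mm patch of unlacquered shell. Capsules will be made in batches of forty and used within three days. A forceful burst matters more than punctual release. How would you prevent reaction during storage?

Model answer: The opening is made of a material that water softens, and it must hold until enough gas has formed. In any such device, a preservative measure that slows the reaction may also weaken the burst, since the closure has more time to decay before it is fully loaded.

The tempting measure here is to dry the acid. Yet a lacquered wall admits little water, which makes the hydrate a useful internal supply. Gelatin capsules lose over half their burst pressure when it is removed, probably because their outlets deteriorate during the added delay. Hypromellose also softens in water, so a stable but feeble capsule is a reasonable fear, although the size of any loss is unknown.

I would therefore leave the acid hydrated and dry its surroundings, borrowing the conditions for gelatin: assembly at 15–19% relative humidity, foil pouches heat-sealed with that air inside, and room-temperature storage without desiccant. To check that this transfers, I would record pressure curves from at least five fresh and five stored capsules, plus five fresh ones with dried acid. Later, lower bursts in the last group would confirm the cost of drying, and matching pressures in the first two would justify relying on dry air alone.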